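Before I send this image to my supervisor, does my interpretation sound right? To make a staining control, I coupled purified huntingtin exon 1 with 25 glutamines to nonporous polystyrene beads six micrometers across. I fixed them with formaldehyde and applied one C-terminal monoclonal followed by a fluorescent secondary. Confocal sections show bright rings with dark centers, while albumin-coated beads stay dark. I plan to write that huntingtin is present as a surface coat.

Your interpretation is sound. A huntingtin ring becomes ambiguous when the object is a cellular inclusion, whose interior can contain protein that one clone fails to recognize. In that setting you would add an antibody against a different epitope before explaining the dark center.

Your objects are nonporous polystyrene beads. Their centers are solid plastic, and the protein could attach only to the outside. There is no buried huntingtin for a second clone to reveal, so one antibody is enough for this claim.

Finish with the ordinary checks. Focus on the equator of several isolated beads, keeping the detector below saturation. Draw an intensity profile across each and confirm that the two peaks lie about six micrometers apart, allowing for some optical distortion by the plastic. Image the albumin beads at identical settings and display both panels with the same contrast. Their lack of signal supports specific detection of the coupled protein.

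You can then write that huntingtin exon 1 was detected on the bead surface, name the antibody in the legend, and send the image.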